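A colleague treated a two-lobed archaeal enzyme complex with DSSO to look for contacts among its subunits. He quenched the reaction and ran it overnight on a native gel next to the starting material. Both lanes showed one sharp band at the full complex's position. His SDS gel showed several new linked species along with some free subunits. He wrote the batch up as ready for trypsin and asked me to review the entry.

I agree with his decision. A native gel can mislead when DSSO treatment produces smaller bands, since a weak complex may separate during the run while remaining assembled in solution. Had he seen those, I would have requested size-exclusion chromatography before judging the batch. His treated complex stayed in one full-sized band, so that concern does not arise. The SDS gel shows that the reagent worked, and leftover free subunits are normal. He should digest the sample as planned.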